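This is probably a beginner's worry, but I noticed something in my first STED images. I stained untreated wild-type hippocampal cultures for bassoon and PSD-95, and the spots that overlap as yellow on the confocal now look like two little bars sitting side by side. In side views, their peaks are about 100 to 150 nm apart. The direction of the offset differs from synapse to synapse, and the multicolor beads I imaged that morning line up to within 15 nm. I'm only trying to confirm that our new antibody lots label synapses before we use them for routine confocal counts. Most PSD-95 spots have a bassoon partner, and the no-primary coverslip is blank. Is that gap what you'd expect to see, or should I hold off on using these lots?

That gap is just what you'd expect, so go ahead and use the lots. Bassoon sits at the presynaptic active zone and PSD-95 lies across the cleft, with their labels typically about 100 to 150 nm apart. A confocal blurs them into one yellow spot, whereas STED resolves the two bars. Synapses viewed face on will still overlap.

Your checks support this too. A channel misalignment would shift neighboring pairs in the same direction, and your beads agree far more closely than the gap. The consistent pairing and blank no-primary coverslip are good evidence of synaptic labeling.

For the routine confocal counts, keep these dilutions and count touching or partly overlapping puncta as pairs. Save a good side view with the lot numbers as a reference for the next order.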